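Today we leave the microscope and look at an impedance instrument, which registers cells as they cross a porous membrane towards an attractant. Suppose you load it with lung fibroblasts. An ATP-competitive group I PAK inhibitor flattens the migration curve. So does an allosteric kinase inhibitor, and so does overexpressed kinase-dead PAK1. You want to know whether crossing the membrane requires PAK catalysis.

All three treatments leave inactive PAK behind. In fibroblasts it appears to accumulate as a scaffold and overdrive PI3K, so their agreement may reflect one shared gain of function. Findings vary between labs, so first measure phospho-AKT, cortactin rings and spreading in your cells. Then run vehicle, PAK inhibitor, PI3K inhibitor and both, verifying that each drug works. If crossing recovers, it can proceed without PAK catalysis. A remaining deficit against PI3K inhibition alone supports a requirement. If PI3K inhibition itself stops crossing, this test cannot decide.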